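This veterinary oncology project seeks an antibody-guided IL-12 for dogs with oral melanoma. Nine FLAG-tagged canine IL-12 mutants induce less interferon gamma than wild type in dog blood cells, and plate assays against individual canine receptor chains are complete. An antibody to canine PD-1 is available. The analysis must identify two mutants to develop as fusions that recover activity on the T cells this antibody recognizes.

Most teams would begin with the mutants showing the largest drops in interferon induction and plate binding. Neither measurement establishes that a mutant has stopped attaching to cells, which is the defect an antibody can replace. One intact receptor contact may keep it tethered.

Selection will instead proceed from whole-cell binding. Unfused mutants will be titrated on cells expressing both canine receptor chains, over a range that saturates wild type. Anti-FLAG fluorescence will be corrected using receptor-negative cells, and the ranking will be checked on activated dog T cells. We will take two mutants with severe binding loss that still induce interferon at high doses. Those that stain like wild type go to the bottom, however weak their activity.

The rule comes from limited mouse and human work and may not transfer to dogs. We will test it by dividing each irrelevant-antibody fusion's EC50 by that of its PD-1-directed counterpart. Success requires a ratio well above one on PD-1-positive cells and near one on cells lacking PD-1.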